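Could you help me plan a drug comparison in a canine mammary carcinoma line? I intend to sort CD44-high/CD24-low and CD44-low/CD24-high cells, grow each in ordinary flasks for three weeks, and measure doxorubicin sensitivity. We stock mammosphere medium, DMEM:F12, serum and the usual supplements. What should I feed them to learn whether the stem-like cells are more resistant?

Start with complete medium containing 10% serum. Mammosphere medium sounds safer for stemness, but in attached cultures of the human mammary line HMLER, it leaves the stem-like fraction mixed with epithelial cells within two weeks, and the non-stem fraction dies. You would be dosing a mixture with nothing to compare it against. Complete medium keeps both HMLER phenotypes for about a month.

That evidence is limited to one line, and results differ between labs, so your dog cells need their own test.

Sort to high purity (above 99.5% works) and record the starting profiles. Grow both fractions attached for 14 days in each candidate medium. For complete medium, use DMEM:F12 (1:1), 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and penicillin/streptomycin. Compare viability, morphology and CD44/CD24 with the fresh sort.

Expand in a medium that leaves both fractions alive and distinct, and restain on dosing day, gating against parental cells. If none passes, run the drug assay soon after sorting.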